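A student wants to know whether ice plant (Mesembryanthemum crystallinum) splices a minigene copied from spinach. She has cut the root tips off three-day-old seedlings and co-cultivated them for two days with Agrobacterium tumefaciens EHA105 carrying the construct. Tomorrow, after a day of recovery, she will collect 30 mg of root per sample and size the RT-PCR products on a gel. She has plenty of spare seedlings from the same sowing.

**1. Which organ should supply the RNA, and why?**

She should use cotyledons. Removing the root tip raises the share of seedlings that express a transgene, but the wound does not predict where they express it. With EHA105, GUS staining appears mainly in cotyledons, occasionally in hypocotyls and undetectably in roots. Roots could give a blank lane despite a sound minigene, and whole seedlings would probably dilute the transcript.

**2. How should she build each sample?**

She should weigh spare cotyledon pairs and use n = target mass / mass per pair, staying below column capacity. If a pair weighs 1 mg, she needs 30 seedlings. Roughly three quarters should contribute expressing cotyledons, although the fraction of expressing cells may be much smaller. She should cut, blot and freeze the cotyledons immediately.

**3. What checks does she need?**

The evidence for this pattern is limited, so she should stain whole seedlings infected in parallel with intron-containing GUS, which bacteria cannot splice. She also needs a plant reference transcript and no-RT and plasmid controls.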